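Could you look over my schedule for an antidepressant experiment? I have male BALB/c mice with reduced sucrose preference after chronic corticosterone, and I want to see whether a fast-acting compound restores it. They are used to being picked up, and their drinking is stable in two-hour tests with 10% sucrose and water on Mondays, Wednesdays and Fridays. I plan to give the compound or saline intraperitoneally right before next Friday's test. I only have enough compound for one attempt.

I would postpone dosing by about two weeks and move to daily sessions. Tame mice can respond to an unfamiliar injection by drinking extra water, with little change in sucrose. Since preference is 100 × sucrose / (sucrose + water), this could hide the recovery you want to detect. Suppose your compound lifted sucrose from 1.2 to 1.8 mL while the injection lifted water from 0.4 to 0.6 mL. You would calculate 75% both times.

Here is how I would proceed.

1. Run three or four daily sessions without injecting. Put identical bottles on an empty cage, deduct their losses, and note each mouse's range for water, sucrose and preference.
2. Start giving all mice actual intraperitoneal saline immediately before the bottles go on, every day until dosing. Simply adding saline to your three weekly tests may fail, because the water response can persist when injections are separated by rest days. It usually eases over several daily sessions.
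3. Plot water intake after each injection. Save your compound until water and preference have been back in each animal's own range for three days running, and keep going if they are not. That cutoff is a judgment and has not been validated. Do not be reassured by flat sucrose intake, flat total intake or a normal day without an injection.
4. Make those last saline sessions your baseline, and leave a group on saline on the treatment day.
5. Compare the groups on each fluid before looking at percentages. Should water climb in both, suspect the injection. You would then need more habituation and a repeat, which is why step 3 matters so much with your limited supply.

This advice rests on thin evidence from male C57BL/6 mice, and the number of injections may matter as well as their spacing. Your strain and corticosterone treatment could alter the response, so use the first saline days to find out how large it is.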